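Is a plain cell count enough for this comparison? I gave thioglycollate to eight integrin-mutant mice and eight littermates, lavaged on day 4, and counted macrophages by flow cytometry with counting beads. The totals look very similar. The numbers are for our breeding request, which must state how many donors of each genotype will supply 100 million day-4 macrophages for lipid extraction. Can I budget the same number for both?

Yes, the count is the right measurement, and similar yields justify similar donor numbers.

Late thioglycollate counts become misleading when someone uses them to conclude that migration is normal. The population reflects both arrival and loss, so slower entry could plausibly be offset by slower exit. A claim about movement would need a four-hour LPS-versus-vehicle exit test and a transwell assay.

Your numbers are going into a breeding request, however. You need to know how many cells reach the tube on day 4, and you measured exactly that. The rates that produced the total cannot change your donor calculation, so proceed in the ordinary way.

1. Check that you gated live, single, F4/80-positive macrophages and excluded eosinophils, which also express F4/80 and would inflate the yield.
2. Convert events to cells per mouse. Divide macrophage events by bead events, multiply by the number of beads added, and scale from the stained aliquot to the whole recovered sample.
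3. Plot every animal. Keep poor harvests in the planning data if they are likely to recur during collection.
4. Calculate the arithmetic mean and its confidence interval for each genotype. The arithmetic mean is appropriate because you will be adding harvests together.
5. Multiply that mean by the fraction of cells you retain through purification.
6. Divide 100 million by this usable yield per mouse and round up. For a cautious budget, repeat the calculation with the lower confidence limit.

If the two answers are close, request the larger number for both genotypes. Keep age, sex, thioglycollate preparation, and harvest day the same when you collect, since each can affect yield. Also make sure that you have enough separate donors or pools to provide biological replicates for the lipid analysis. In the request, describe the finding as similar day-4 macrophage yield.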